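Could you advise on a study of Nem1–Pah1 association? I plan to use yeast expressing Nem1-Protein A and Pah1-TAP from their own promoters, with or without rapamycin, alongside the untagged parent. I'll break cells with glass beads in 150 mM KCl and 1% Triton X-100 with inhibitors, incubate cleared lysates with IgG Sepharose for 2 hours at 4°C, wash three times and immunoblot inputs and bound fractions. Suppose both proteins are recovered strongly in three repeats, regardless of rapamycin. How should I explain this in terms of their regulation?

The first thing to consider is what holds each protein on the beads. Nem1-Protein A binds IgG as intended, but the standard TAP tag also contains two IgG-binding domains from Protein A. Pah1-TAP will therefore bind IgG Sepharose directly, whether or not Nem1 is present. This is the same strong interaction used to purify TAP-tagged proteins, and it will readily survive your salt, Triton and three washes. It is enough to explain all the recovery, including its indifference to rapamycin. The untagged parent cannot reveal this because it lacks both tags.

Pah1 might also stick nonspecifically to the resin, the bait's tag or solubilised membrane proteins. That would need to be substantial to give strong recovery under these conditions, and it is probably minor beside direct capture. More stringent washing would not solve the main problem.

I wouldn't draw any regulatory conclusion from this result. You should expect both proteins in the bound fraction even if they never associate, and a strain carrying only Pah1-TAP should show similarly strong Pah1 recovery. Retag Pah1 with an epitope that doesn't bind IgG, such as HA or Myc, and repeat with and without rapamycin, including tagged Pah1 with untagged Nem1 as the background control. Distinguish the bands carefully, since Protein A also binds blotting antibodies. Then compare Pah1 recovered per unit of Nem1, allowing for input levels. A phosphatase may hold its substrate only briefly, so a weak signal could call for crosslinking or catalytically inactive Nem1.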